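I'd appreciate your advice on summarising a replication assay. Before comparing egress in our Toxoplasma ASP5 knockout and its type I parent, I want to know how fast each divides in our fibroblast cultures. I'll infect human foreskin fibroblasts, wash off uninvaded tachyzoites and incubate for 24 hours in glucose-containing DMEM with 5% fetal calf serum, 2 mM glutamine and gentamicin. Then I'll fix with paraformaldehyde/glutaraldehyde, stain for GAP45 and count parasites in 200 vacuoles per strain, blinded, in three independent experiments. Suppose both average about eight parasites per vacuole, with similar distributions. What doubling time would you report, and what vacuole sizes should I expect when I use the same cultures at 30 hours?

I start from one tachyzoite founding each vacuole and dividing in two, more or less in step with its vacuole mates. Eight parasites means three doublings in 24 hours, or about eight hours each, which is reasonable for a type I strain in fibroblasts.

I do wonder whether rich medium could be covering for the knockout. ASP5 processes dense granule proteins, including some that function at the vacuole membrane, so a weakness in nutrient acquisition is conceivable and might show under starvation. But this is ordinary culture medium, and the question is how fast the strains divide in the very cultures used for egress. Any compensation would still be operating there. To upset the prediction, a nutrient would have to become limiting for just one strain between 24 and 30 hours, which seems unlikely at a normal infection density. It only means I wouldn't extend the claim to other conditions.

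I also think about when the clock starts, since invasion is spread over the period before washing and there may be a lag before division. If three of the 24 hours were lag, the true cycle would be seven hours. That would move my 30-hour estimate only from about 13.5 to 14.5 parasites, which changes nothing practical, and the similar distributions give me no reason to suspect a difference between strains.

So I would report an apparent doubling time of about eight hours for both strains, with no detectable replication defect under these conditions. I would calculate it for each experiment as elapsed time divided by the mean log2 of parasites per vacuole, stating the invasion window and showing the size distributions. At 30 hours I would expect roughly 13 to 14 parasites per vacuole on average, mostly vacuoles of 16 and 8, with a few of 4 or 32. Spontaneous egress should still be uncommon, so the strains should enter your egress comparison at well-matched sizes.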